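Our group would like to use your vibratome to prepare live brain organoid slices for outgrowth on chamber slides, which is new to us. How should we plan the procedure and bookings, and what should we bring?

Plan on a half-day training session with spare organoids, then 3 to 4 hours per run for four to six organoids, including setup and cleaning. Book for the day you will plate, because slices from mature organoids can fail to stick to glass after floating for a few days. When booking, send us their age, number and biosafety status, and check blade requirements and hood and incubator access. Tell us they are live, so we can plan around fixed tissue work.

1. The day before, coat the chamber slides with poly-D-lysine or poly-L-ornithine (0.1 mg/mL), rinse well and add laminin (10 to 20 µg/mL) overnight. Matrigel at 1:50 is a good alternative if attachment is poor.
2. Bring the organoids in warm, HEPES-buffered medium. You will also need 500 mL of cold sterile HBSS with calcium and magnesium, ice, sterile low-melt agarose, moulds, new blades, cyanoacrylate glue, sterile forceps, a spatula, wide-bore pipettes and collection dishes of medium with antibiotics.
3. Embed in 3 to 4% agarose cooled to 37 to 40°C and set on ice. Remove excess medium from each organoid first, or it may pull out during cutting.
4. Glue the block to the disinfected stage, cover with cold buffer and cut at 300 µm, starting around 0.1 to 0.2 mm/s and 1 mm amplitude. Slow down if the tissue drags. Expect a few good slices per organoid. Older ones may lose their dead centre, but keep the rings, as a healthy rim can still attach and sprout.
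5. Collect into medium and plate after only 1 to 3 hours of recovery in the incubator. Ease off the agarose and place one slice per well, barely covered. Two- or four-well slides give you more room to work.
6. Allow 2 to 4 hours for attachment in a humidified incubator, checking for drying, then top up gently. Leave for two to three days before starting half changes.

Plate in your own lab if it is nearby, because carrying freshly plated slides dislodges the slices. Neurites usually appear within a week, while glial outgrowth can take longer. Book your second session about two weeks later, so you can adjust the method after seeing the results.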